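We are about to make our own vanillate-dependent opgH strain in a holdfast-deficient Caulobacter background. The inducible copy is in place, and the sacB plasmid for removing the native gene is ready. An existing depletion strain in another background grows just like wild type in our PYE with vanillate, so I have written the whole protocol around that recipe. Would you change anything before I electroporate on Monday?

Yes, replace PYE with M2G for the entire construction. Your existing strain shows only that PYE supports cells that are already established. Recovery of new ones can be close to zero, and extra screening is unlikely to compensate. Low osmolarity is the suspected cause, although the evidence is qualitative. You can run PYE alongside if you want to check the difference yourself.

1. Put 0.5 mM vanillate in all M2G broth and agar, since OpgH remains essential there.
2. Use these for recovery after the pulse, integrant selection, outgrowth, sucrose counterselection and patching. Nobody knows which stage is sensitive.
3. Incubate at 30°C, allowing three to five days for each plating.
4. Genotype about 24 sucrose-resistant, kanamycin-sensitive colonies with primers outside the homology arms. If none carries the deletion, review the medium and complementation before testing more.
5. Verify vanillate dependence with spot dilutions, and look for bulging near the stalked pole after about five hours in inducer-free PYE.

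Your current recipe is fine for maintaining the result. Switch back to M2G with vanillate whenever you add another construct.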